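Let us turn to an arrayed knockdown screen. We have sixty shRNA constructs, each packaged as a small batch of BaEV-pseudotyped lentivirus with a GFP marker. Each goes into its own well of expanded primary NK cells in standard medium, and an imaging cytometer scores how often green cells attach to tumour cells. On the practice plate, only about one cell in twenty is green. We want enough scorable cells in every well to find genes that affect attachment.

You might suggest making more of all sixty vectors, but extra vector brings diminishing returns. The better variable to change is viscosity. Culture medium sits near 0.8 centipoise, while this transduction works best near 3, where you can hope for roughly five times as many green cells. Go thicker and the advantage shrinks. The BaEV envelope matters too, because NK cells carry plenty of its receptors.

So make one methylcellulose master mix. Dilute a 3% stock of roughly 56 kDa polymer to between 0.1 and 0.8%, and time each dilution in a capillary viscometer at 37°C. Divide by water's time and multiply by 0.69 to get centipoise. Plot the logarithm against concentration, and read off the percentage for 3 centipoise.

That percentage must hold in the complete 200 µL well, including vector, 100,000 cells and IL-2 at 100 U/mL. Commercial enhancers contribute nothing further. Wash after 24 hours and image around day nine. The supporting evidence is small in scale, so first check yield, viability and attachment against unthickened wells.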